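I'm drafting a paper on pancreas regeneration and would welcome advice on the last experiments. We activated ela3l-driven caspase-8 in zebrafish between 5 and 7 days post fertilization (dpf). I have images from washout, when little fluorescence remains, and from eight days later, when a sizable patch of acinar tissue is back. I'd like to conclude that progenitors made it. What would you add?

That conclusion could mistake survivor expansion for new formation. Your treatment overlapped rapid developmental proliferation, when you should expect something like five percent of the tissue to persist and soon divide. Immature cells probably turn on ela3l after the drug is gone, so a stronger dose would not help.

The essential addition is a cohort exposed to 5 µM AP20187 at 7–9 dpf, after proliferation slows. Run your original schedule alongside it.

Fix larvae at washout and every two days through day 8, each after 48 hours in EdU, and express volumes relative to untreated fish of equal age. Concentrate on days 2–4, because debris clouds your first time point and the schedules converge by your last. Count reporter-labeled nuclei and confirm loss with ela3l and trypsin qPCR.

The later cohort should have virtually no acinar cells, dividing or otherwise, before a delayed rebound. Add a ptf1a reporter to see the handful of ela3l-negative cells spared in the pancreatic head. Describe them as the probable source until permanent lineage tracing settles it.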